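How can something be present in a sample and missing from its measurement?

Oxidation of the enzyme PTEN is measured from the share of antibody signal in an oxidized band on a blot. One oxidant yields a form that a common antibody barely sees, probably because the recognition site is hidden. Oxidation is therefore underestimated.

R-loops, where RNA pairs with DNA and displaces a strand, are often measured as whatever the enzyme RNase H digests. Some survive when the displaced strand forms a compact fold, probably owing to its stability, and they escape the tally. Each assay defines its target more narrowly than its user intends.

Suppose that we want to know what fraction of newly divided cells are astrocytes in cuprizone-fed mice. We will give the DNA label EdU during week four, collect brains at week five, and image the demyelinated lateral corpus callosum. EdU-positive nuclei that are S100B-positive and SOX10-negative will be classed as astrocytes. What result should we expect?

Here again a single test assigns membership of a diverse class, so members that fail it will be filed elsewhere.

| Target | Test | Overlooked form |
|---|---|---|
| Oxidized PTEN | Antibody binding | Poorly recognised protein |
| R-loops | Digestion | Resistant loops |
| New astrocytes | S100B staining | S100B-negative astrocytes |

Expect the fraction to err low, with the missed cells credited to other lineages. S100B can miss about a third of lateral GFAP-positive cells, though it catches nearly all at the midline. That estimate is thinly supported, and the share among dividing cells needs measuring.

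Choose the identity marker for its coverage of this lesion, even though two nuclear signals are easier to overlay. Co-stain spare sections for GFAP, S100B, SOX10 and DAPI alongside EdU, and tally new SOX10-negative cells with GFAP only, S100B only and both. Prefer GFAP here unless those tallies disagree. Require signal continuous with the cell body, since passing fibres brush other nuclei, and report the GFAP-positive fraction.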